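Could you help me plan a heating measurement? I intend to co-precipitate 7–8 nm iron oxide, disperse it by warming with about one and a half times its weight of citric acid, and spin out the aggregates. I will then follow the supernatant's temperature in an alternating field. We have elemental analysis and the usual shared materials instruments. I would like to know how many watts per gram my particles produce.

Get the grams from magnetization. That preparation often leaves about half the iron nonmagnetic, so dividing by an elemental result understates your particles' performance.

Freeze a known volume of finished supernatant at 250 K and measure its moment up to 5.5 T. Subtract water's diamagnetism, then extrapolate the linear high-field region to zero field for m₀. Magnetic oxide concentration is c = m₀/(σ × aliquot volume), with core magnetization σ assumed to be 50 A·m²/kg. Cross-check magnetic iron, about 0.7c, against total iron. Report power/(c × heated volume), stating your σ.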